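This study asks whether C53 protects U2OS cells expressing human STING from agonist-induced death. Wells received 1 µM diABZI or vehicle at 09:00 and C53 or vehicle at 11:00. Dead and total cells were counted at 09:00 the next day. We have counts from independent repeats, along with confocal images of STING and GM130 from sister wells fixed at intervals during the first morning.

**Design check.** C53 experiments become hard to interpret when the compound is given before or with the agonist. It can then hold STING upstream of the Golgi while TBK1 is still activated, so a lost response might reflect failed transport. That effect has not been consistent across laboratories. Here, C53 went in two hours after diABZI, well past the expected Golgi arrival at about one hour, and could not have prevented it. The analyst will confirm arrival in the existing images, and the standard comparison will proceed.

**Analysis.**

1. Divide dead cells by total cells in each well.
2. Average replicate wells within each independent repeat.
3. Subtract the matching control without agonist from each diABZI condition.
4. Compare induced death with and without C53, paired by repeat, and report the difference with its 95% confidence interval.

**Interpretation.** Reduced death will be read as protection by C53, supporting a role for the proton channel. We will describe this evidence as pharmacological, since the compound could have other effects.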